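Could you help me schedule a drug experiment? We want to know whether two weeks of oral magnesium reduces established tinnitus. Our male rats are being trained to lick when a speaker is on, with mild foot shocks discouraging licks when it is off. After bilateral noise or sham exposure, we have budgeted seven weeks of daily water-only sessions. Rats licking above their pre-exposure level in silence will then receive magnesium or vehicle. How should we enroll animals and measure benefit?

A quick result from that design could make a useful drug look ineffective, because you would enroll rats with no tinnitus to treat. Water-only sessions erode suppression until even shams exceed baseline. The essential change is to continue limited shock through both screening and dosing. Tinnitus-like licking can withstand it, and controls stay suppressed.

1. Build each session from roughly 200 sound and 50 silent trials in random order, lasting eight seconds each and covering five frequency bands. Deliver water on every third sound lick and never in silence.
2. Calibrate a one-second shock to the lowest current that breaks each animal's spout contact, generally 0.25–0.75 mA. Never deliver it in the opening two seconds of silence.
3. Finish training with at most half of silent licks shocked, up to two shocks per preceding band and ten per session.
4. Divide silent licks by silent trials for each preceding band, after removing lick-free runs that begin on a sound trial. The upper limit of four stable baselines, around one lick per trial, is the cutoff.
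5. Lock the schedule and current for the rest of the experiment, shams included.
6. Enroll rats with at least one band consistently over the cutoff during weeks five to seven. Almost all exposed rats look positive early on.
7. Confirm that shams remain within the cutoff, sound licking is stable, and hearing thresholds are comparable in positives and negatives. Test negatives three hours after 350 mg/kg intraperitoneal salicylate, against saline. Look for increased silent licking that resolves within five days.
8. Randomize enrolled rats to magnesium or vehicle, and compare their changes in silent licking with the scorer blinded. Track sound licking too, since sedation or reduced thirst could imitate benefit.

The vehicle arm is indispensable, because rats can remit and relapse, and some improvement under shock may be relearning. The assay also lacks independent verification of tinnitus, so claim only an effect on tinnitus-like behavior.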